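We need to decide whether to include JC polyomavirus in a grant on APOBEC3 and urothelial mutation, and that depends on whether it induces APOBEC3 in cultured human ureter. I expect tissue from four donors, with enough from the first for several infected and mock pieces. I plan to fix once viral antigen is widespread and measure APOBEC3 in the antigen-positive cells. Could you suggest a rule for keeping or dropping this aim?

Most people would start as you propose, and drop the aim if the infected cells looked like mock. With the related BK virus, that rule would discard a real response. BK-infected ureter cultures are full of large T antigen and VP1 at day 14, yet APOBEC3 can barely be seen. By day 21 it is widespread around late-stage cells being extruded, predominantly in neighbours with no viral antigen.

For BK, I would tell you to fix at about day 21. JC could run to a different timetable or give a different response, so establish that first.

1. Devote the first donor to a time course. Fix infected and mock pieces at days 14 and 21, and reserve others for later dates so that the series reaches visible cell damage.
2. Co-label APOBEC3 with VP1 or large T antigen, using an antibody that recognises the JC protein. Include an APOBEC3-positive control in every run, so that a failed stain cannot pass for a negative.
3. Stage each piece. Look for nuclear inclusions, dissolving nuclei and antigen-positive cells leaving the surface, and use the matched mock to recognise ordinary deterioration in culture.
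4. Score infected cells and their antigen-negative neighbours separately, concentrating on the most advanced foci. Compare both groups with mock tissue of the same age.
5. If you find antigen without damage or APOBEC3, try a later harvest. Should the tissue fail before late foci form, treat the question as unresolved.
6. Choose a day when APOBEC3 exceeds mock and infected cells are still plentiful, and use it for the other three donors. If no day shows induction, use one with clear late foci.

Keep the aim if either group of cells is reproducibly above mock. Drop it for lack of induction only if the positive control works and both groups stay at mock levels around late foci. For now, assign your first donor to the time course.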